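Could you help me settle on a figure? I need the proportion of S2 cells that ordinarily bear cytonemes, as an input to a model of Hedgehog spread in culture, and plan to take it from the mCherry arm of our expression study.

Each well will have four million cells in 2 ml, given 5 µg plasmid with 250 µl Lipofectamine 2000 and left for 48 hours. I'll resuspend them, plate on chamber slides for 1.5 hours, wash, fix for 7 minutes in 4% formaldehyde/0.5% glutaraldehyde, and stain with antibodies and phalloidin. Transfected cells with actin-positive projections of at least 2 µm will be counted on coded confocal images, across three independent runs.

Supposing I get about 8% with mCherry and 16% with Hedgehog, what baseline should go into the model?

The 250 µl of Lipofectamine 2000 stands out. A well this size usually gets about 10–15 µl, so you would be using roughly twenty times that, around an eighth of the culture volume. Check whether it really means 250 µl of diluted reagent.

Could the lipid itself change how many cells bear cytonemes? At that dose for 48 hours, substantial toxicity and membrane disturbance are likely, and 1.5 hours after replating is little time to recover. Stressed cells may lose projections or leave retraction fibres that pass your 2 µm criterion, so the bias could go either way. You would also be counting only transfected survivors that stay attached. Both arms share the treatment, which helps the Hedgehog comparison, but an absolute baseline carries the whole error.

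I wouldn't enter 8% as the ordinary proportion. Plate, fix and blindly score untransfected cells alongside, using phalloidin, and put that figure in the model. Repeat the transfections at a normal lipid dose, with a viability check, before relying on the doubling with Hedgehog.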